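An inhibitor that reaches two processes reports their combined effect under one name.

In neuronal dendrites, blocking N-type calcium channels ought to reduce calcium entry. But these channels also activate potassium channels that end the voltage spike, so the spike widens and calcium rises instead.

In bacteria, aminooxyacetate is meant to stop an enzyme from making hydrogen sulfide. Cultures can release more of the gas, probably because the drug also inhibits related enzymes that consume it. Both readouts include a process that nobody meant to touch.

**Exercise**

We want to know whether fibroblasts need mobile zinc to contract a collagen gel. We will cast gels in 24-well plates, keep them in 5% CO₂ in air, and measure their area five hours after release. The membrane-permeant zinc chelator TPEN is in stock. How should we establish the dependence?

**Solution**

One reagent would stand in for one target, and anything chemically similar may be counted with it. Here copper corresponds to the potassium channels and sulfide consumers. Their involvement reverses the result, but copper's direction is unknown: if it aids contraction, zinc gets too much credit, and if it restrains contraction, too little.

In air, TPEN takes even tightly bound Cu(I), because oxygen traps the captured metal as Cu(II). Adding zinc prevents this too, so rescue would occur whichever metal mattered.

Run vehicle, TPEN, the permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). Pilot each for viability, starting around 10 µM. If PSP-2 mimics TPEN and loading abolishes its effect, copper is implicated. If only TPEN works despite confirmed copper depletion by PSP-2, pursue zinc with imaging or transporter manipulation.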